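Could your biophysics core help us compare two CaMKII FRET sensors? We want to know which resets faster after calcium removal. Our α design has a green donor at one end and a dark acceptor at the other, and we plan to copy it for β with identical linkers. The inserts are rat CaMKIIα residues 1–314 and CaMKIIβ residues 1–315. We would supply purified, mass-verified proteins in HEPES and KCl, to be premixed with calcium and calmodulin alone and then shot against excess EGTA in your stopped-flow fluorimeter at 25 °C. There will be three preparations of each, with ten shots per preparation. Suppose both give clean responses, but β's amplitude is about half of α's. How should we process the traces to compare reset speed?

These inserts contain the kinase domain and calmodulin-binding regulatory segment but lack the hub, so both sensors should be monomeric and closely comparable. With no ATP in the premix, autophosphorylation cannot trap calmodulin. The EGTA shot should therefore report calcium loss, calmodulin release and the sensor's return to its resting shape.

The natural treatment is to fit each trace with a free amplitude and compare rate constants. For a first-order relaxation, halving the signal changes the precision but leaves the rate alone.

For that comparison to give the wrong ranking despite good measurements, β's smaller amplitude would most plausibly have to conceal a fast phase lost during mixing. We would then be comparing its slow remainder with the whole α response. But disappearing within a dead time of a millisecond or two requires a rate approaching a thousand per second or more. Calmodulin bound to a kinase target should release much more slowly, and these regulatory segments are very similar. A modest difference in fluorophore distance or orientation, which identical linkers do not prevent, explains the amplitude more easily.

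Incomplete acceptor maturation or an unresponsive fraction would also shrink the response, but would mainly add constant background. Excess EGTA should prevent appreciable reactivation. None of this justifies correcting the rates for amplitude, although raw initial slopes would mislead by making β look half as fast at an identical rate.

I would average the ten shots for each preparation and fit the unscaled donor signal to an exponential with free rate, amplitude and plateau. For display, I would normalize each curve to its own fitted change. I would then compare log rate constants using three preparations per sensor, reporting the β to α ratio with its confidence interval. The one check is to inspect the residuals, since a real second phase would make the half-recovery time the fairer summary. I am confident in this approach for these sensors, although three preparations may not resolve a small difference.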